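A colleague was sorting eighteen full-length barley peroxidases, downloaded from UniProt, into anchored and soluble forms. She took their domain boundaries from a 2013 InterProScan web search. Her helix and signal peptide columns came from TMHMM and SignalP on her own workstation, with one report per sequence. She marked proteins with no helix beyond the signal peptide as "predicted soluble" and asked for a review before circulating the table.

Check first where the negative helix calls came from. Around 2013, online InterProScan could silently omit transmembrane predictions for exact UniProt matches, reportedly for licensing reasons, so its blanks would need a fresh calculation. Her calls, however, came from running TMHMM directly, and each complete sequence has its own report. InterProScan supplied only the domains, which the omission is not known to affect. She has also kept signal peptides distinct from anchors. Her labels are justified, and she can circulate the table without rerunning anything.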